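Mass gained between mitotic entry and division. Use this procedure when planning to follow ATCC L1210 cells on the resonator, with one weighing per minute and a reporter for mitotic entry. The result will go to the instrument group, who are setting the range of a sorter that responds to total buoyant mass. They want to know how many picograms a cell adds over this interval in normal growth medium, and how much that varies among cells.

1. Record untreated cells. Swelling contributes to early mitotic mass gain in this stock, so an EIPA control and a translation assay are needed when that gain is to be called biosynthesis. The sorter responds to total buoyant mass, whatever it consists of, so the raw trace is the right measurement here.

2. Let cells reach mitosis naturally. Arresting them suppresses mass accumulation and would misrepresent what the sorter will encounter.

3. Mark entry from the reporter, and mark the last reading before the daughters separate. Using the same landmarks makes the cells comparable.

4. Subtract the buoyant mass at entry from the buoyant mass just before separation. Taking the difference captures both the fast early phase and the near stop in late metaphase and anaphase, without assuming a constant rate.

5. Calculate the median and spread, and note the medium, because buoyant mass depends on the density of the fluid.

6. Send these values to the instrument group as total buoyant mass gained, with nothing deducted for swelling.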